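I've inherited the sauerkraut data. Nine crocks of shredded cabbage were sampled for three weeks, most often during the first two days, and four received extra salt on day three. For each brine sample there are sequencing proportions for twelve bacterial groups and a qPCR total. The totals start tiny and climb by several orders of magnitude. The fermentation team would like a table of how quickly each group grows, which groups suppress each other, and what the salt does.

The table maps onto Lotka-Volterra growth g, interactions A and perturbation effects B. I could fit log-ratios straight from the sequencing, but that treats fresh brine and a crowded ferment as holding equal numbers of cells.

What would that damage? Load enters only through N Σⱼ(Aᵢⱼ − A_Dj)pⱼ, with D as the reference, so my instinct says interactions. Yet growth is the first thing to distrust. When load ranges widely, relative and absolute growth estimates can be unrelated, while A stays fairly consistent and B most consistent. Perhaps the intercept soaks up the missing load, though that explanation is untested.

So the deciding step comes before any fitting. I'll calculate N as each total over the grand mean, then find its variance. Well under 1, I can expect reasonable agreement. Around 1 or higher, relative growth stays out of the table.

Next I'll smooth with (p + ε)/(1 + 12ε), using ε = 0.001, and form abundances x = Np. D will be the group present throughout with the least variable Δlog p/Δt.

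I need two regressions. One predicts Δlog(pᵢ/p_D)/Δt from the preceding proportions and salt status. The other predicts Δlog xᵢ/Δt from the preceding abundances and salt status. I'll use ridge, since elastic net might zero different terms in each, and tune three penalties for g, A and B by withholding whole crocks.

After subtracting D's coefficients from the absolute fit, I'll compute one correlation per class. That matters because the guidance comes from sparse mouse evidence, and neither cabbage nor much larger variances are covered. Even agreement won't prove the biology.

For the salt column, I'll subtract the effect on whichever group is steadiest during salting and flag weak effects. Finally, I'll compare withheld-crock forecasts with a no-change guess. Winning that comparison won't earn the growth column back.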